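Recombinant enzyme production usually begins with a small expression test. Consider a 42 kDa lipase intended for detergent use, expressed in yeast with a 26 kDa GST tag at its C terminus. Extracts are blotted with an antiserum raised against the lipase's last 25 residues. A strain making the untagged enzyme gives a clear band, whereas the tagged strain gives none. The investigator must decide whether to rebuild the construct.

A blank lane is uninformative until the antibody is known to recognise the fusion. Even a polyclonal tail serum can lose all binding when that tail is extended, possibly because it requires the free carboxyl end, which denaturation cannot recreate. The frequency of this failure is unknown. Before rebuilding, probe replicate blots of both strains with the antiserum and an antibody against another region of the lipase. A band near 68 kDa with the latter alone establishes expression and disqualifies the antiserum for measuring it. If both fail, expression remains unconfirmed.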